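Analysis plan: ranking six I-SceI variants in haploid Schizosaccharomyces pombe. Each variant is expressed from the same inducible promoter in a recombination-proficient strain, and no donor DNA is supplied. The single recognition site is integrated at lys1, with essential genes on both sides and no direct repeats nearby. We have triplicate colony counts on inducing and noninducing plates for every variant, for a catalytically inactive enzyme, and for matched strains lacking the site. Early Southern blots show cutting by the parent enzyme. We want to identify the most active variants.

Rank the variants by normalized survival, taking lower survival as greater activity. For each replicate, divide induced by uninduced colony-forming units, correcting for dilution. Then divide that ratio by the same ratio for the matched strain without a site, which accounts for toxicity unrelated to the target. Report each replicate and the mean, and confirm that the inactive enzyme gives a value near one.

Survival can fail to report cutting when a site lies near a chromosome end with no essential gene beyond it. The cell can then discard the tip, degrade inward to a repeat shared with other ends, and recombine to gain a new end. Our site is at lys1, between essential genes, so losing either side is fatal. There are also no nearby direct repeats through which the break could be closed. Colony counts therefore suit this question, and the strains can be used as built.

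If several variants reach the same survival floor, repeat those with shorter or weaker induction before ordering them.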